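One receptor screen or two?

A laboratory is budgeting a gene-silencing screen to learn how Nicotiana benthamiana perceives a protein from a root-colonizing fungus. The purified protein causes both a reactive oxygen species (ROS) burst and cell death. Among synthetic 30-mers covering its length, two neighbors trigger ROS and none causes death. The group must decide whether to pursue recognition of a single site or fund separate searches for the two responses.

A hasty reading would assign death to a second epitope and fund a search for something that may not exist.

Each observation depends on sequence, format, dose and readout. Going from whole protein to peptide removes other sequences, but it also turns an embedded segment into a free molecule. Either change could explain the lost lesion. ROS does not settle the matter, because a free peptide can trigger the burst without killing while the same segment kills on a carrier. Stability and conformation are possible but untested reasons.

It follows that death must be mapped by varying sequence on a constant carrier.

1. Define the core by trimming the active peptides' overlap and comparing half-maximal concentrations for ROS.

2. Express the core, the core with four native residues on either side, and serial truncations in E. coli behind His-tagged maltose-binding protein (MBP). Purify on nickel resin, retaining MBP.

3. Control dose by titrating the whole protein from about 1 nM to 1.5 µM. Apply all fusions equally, well above its half-maximal concentration, for example at 1 µM.

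4. Isolate format by comparing the identical core free and fused, a necessary check because the evidence rests on one family. Include identically purified MBP and full-length fusion on each leaf, scoring days two to five in three independent experiments.

5. Infer inactivity at that dose only if a fusion has the correct mass and repeatedly matches MBP while a longer fusion kills.

6. Scan with alanine, reading death from fusions and ROS from peptides. Verify that disabling substitutions eliminate both responses in the whole protein.

If the fused core kills and both responses need largely the same residues, begin with one screen, even if their minimal lengths differ slightly. A second site becomes worth pursuing if intact core and flanked fusions fail while a larger fragment kills.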